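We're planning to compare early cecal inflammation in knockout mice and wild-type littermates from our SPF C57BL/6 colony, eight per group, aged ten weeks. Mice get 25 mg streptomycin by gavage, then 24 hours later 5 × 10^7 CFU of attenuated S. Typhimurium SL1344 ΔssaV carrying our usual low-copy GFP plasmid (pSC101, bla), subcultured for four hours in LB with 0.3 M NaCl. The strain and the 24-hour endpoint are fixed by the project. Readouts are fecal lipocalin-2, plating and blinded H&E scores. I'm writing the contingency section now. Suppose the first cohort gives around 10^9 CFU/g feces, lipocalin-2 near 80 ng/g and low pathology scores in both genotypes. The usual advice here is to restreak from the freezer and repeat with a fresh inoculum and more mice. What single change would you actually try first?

A fresh inoculum would help if too few bacteria had arrived or they were poorly induced. But getting from 5 × 10^7 to 10^9 in roughly a gram of contents takes only four or five net doublings, and your counts would show that this had happened. Even with heavy losses in the stomach, doubling the dose buys just one generation, and bacteria growing in the gut reset their SPI-1 expression anyway. More mice won't help either. Lipocalin-2 at 80 ng/g is near typical baseline, whereas established colitis usually runs ten to a thousand times higher, so you would be measuring an absent response more precisely.

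Could the strain be too weak? Losing ssaV disables SPI-2, but inflammation at 24 hours is mainly driven by SPI-1. GFP expression can reduce invasion, though a low-copy plasmid you use routinely would have to nearly abolish it to explain this. A SPI-1 defect in the frozen stock could do that, but restreaking would probably reproduce it. A failed ELISA wouldn't explain the histology, and the knockout can't explain quiet wild types.

What the count leaves out is when the cecum filled and what else is living there. Streptomycin spares many anaerobes, to a degree that varies between SPF colonies. Survivors can slow early expansion, and metabolites such as propionate and butyrate repress SPI-1. Inflammation typically starts around 8 to 12 hours, so a delay of half a day could erase your signal while still allowing 10^9 CFU/g at the end. Nothing in your readouts excludes that, and you can't wait longer.

That leaves the pretreatment as your most useful lever. Ampicillin removes many organisms that streptomycin spares, and your plasmid's bla already lets the strain tolerate the residual drug. I'm fairly confident that a plain repeat would disappoint, though only moderately confident that residual flora would be the cause.

I would replace streptomycin with a single 20 mg ampicillin gavage 24 hours before infection, and pilot it in a few wild types with everything else unchanged. Include ampicillin-treated, uninfected littermates so that any rise in lipocalin-2 can be attributed to infection.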